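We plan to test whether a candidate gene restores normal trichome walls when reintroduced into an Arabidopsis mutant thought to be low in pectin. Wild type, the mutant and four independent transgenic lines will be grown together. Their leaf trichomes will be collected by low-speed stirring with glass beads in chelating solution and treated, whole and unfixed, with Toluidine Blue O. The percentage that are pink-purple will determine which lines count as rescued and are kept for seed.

Stain for about an hour before making any decision about rescue. At the customary five minutes, vortexed trichomes are mostly coloured, but stirred ones are mostly clear even when pectin is present. Injury probably speeds dye entry, so a fragile line could appear rescued while a sturdy, restored line appears to have failed.

All lines will be stirred at the same speed for equally long. Rinsed suspension (20 µL) and aqueous 0.02% (w/v) dye (20 µL) will stand in sealed tubes for 60 minutes at room temperature, protected from light. Since evidence for this timing is qualitative, wild type, mutant and one transgenic line will first be checked at 5, 30, 60 and 120 minutes, alongside a vortexed dye control. We will fix a common time at which staining has levelled off in all three.

The endpoint is pink-purple trichomes divided by all trichomes inspected, including unstained ones. Widespread paleness will prompt longer staining. Rescue will be judged only if the mutant still differs from wild type, with Ruthenium Red providing independent confirmation.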